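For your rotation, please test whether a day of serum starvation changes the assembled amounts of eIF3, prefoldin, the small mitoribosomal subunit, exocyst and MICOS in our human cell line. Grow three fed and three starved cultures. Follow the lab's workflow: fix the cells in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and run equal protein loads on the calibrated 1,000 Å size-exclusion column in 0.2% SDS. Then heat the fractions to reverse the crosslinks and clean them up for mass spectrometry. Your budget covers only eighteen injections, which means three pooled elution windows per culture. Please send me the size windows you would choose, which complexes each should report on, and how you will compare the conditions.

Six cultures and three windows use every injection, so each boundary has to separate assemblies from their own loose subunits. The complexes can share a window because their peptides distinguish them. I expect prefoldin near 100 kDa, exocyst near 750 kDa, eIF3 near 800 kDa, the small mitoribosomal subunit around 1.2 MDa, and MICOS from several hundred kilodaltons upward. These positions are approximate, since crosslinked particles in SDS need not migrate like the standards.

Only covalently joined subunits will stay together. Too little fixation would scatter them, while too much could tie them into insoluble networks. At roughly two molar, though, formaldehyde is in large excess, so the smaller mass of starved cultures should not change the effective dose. An equal dose still leaves me asking whether every target would look assembled in fed cells to begin with. If one doesn't, its window cannot report a change. No argument from size identifies the exception, which only running such samples reveals. The small mitoribosomal subunit tends to fall into monomers of tens of kilodaltons under these conditions, probably from too few links, whereas the other four survive. Support for that pattern is limited, so I will immunoblot fed fractions for one of its proteins, at no cost in injections.

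Unless that blot shows an assembled peak, I will drop the mitoribosome from this comparison, since its monomers would say nothing about starvation. I will pool from the void to 2 MDa, from 2 MDa to 400 kDa, and from 400 to 60 kDa. The upper two together will report eIF3, exocyst and MICOS, and the lowest prefoldin. Combining core subunits into one log abundance per culture will give three-versus-three ratios with confidence intervals.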